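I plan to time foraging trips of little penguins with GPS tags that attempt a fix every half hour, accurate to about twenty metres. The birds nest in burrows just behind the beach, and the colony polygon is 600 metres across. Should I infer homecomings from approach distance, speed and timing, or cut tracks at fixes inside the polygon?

Best answer: Position error sounds worrying, but twenty metres is small beside that polygon. I would question making one observation compulsory, because real events without it get discarded together. Cell biologists who demand increased total protein can similarly reject working clones of a self-repressing regulator, possibly because feedback lowers its level.

Underground tags may get no fix, so I suspect you would miss visits and merge trips. Fishing vessels suffer this despite mandatory harbour reporting, with roughly one trip in eight sometimes lacking an in-port record at one end.

Choose inference, since merely flagging gaps resolves nothing. Subtract the travel time home and back out from each gap, and split when a bird vanishes inbound and reappears outbound with time to spare. Set arrival and departure by that travel time. Vessel analysts corroborate calls with landing receipts; use burrow cameras, which should reveal whether polygons miss visits and let you tune the thresholds.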